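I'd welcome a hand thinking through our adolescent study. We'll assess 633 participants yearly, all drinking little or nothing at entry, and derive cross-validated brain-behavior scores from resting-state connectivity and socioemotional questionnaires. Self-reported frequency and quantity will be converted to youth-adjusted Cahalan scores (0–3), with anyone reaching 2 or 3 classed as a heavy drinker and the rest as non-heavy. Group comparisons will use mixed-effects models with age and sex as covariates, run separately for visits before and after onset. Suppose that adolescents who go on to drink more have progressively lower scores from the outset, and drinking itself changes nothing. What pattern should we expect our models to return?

Cahalan scoring combines frequency and quantity into ordered levels, and your classification pools adolescents who ever reach 2 or 3 and compares them with those who stay at 0 or 1. Because that label comes from later behavior, it also sorts the early visits by eventual drinking. The group term in each model then estimates the difference in mean brain-behavior score between those pools, adjusted for age and sex, with random effects handling the repeated visits.

One might wonder whether cutting a continuum at 2 could manufacture that difference. For the cutoff to determine the conclusion, the relationship would need to be irregular, for example with moderate drinkers scoring above both abstainers and heavy drinkers. In your scenario, scores fall steadily with eventual consumption, so any cutoff puts the lower scorers, on average, in the heavier group. Moving it would change the size and precision of the estimate while preserving its direction. Dichotomizing loses some information, but the difference it summarizes is real.

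You should therefore expect the heavy-drinking group to score lower in both the pre-onset and post-onset models. If the underlying differences are stable and the comparison visits cover similar ages, the two coefficients should be about the same size. If by progressively lower you also mean that these adolescents drift further down over time, the later gap will be larger, continuing a trend already under way. In neither case should there be an additional drop tied to onset.

Whether each coefficient reaches significance depends on the strength of the gradient and the number of visits available, so compare the estimates and their intervals. The telling result is the deficit before onset: it appears while these adolescents are drinking little or nothing, and marks a difference that precedes heavy drinking.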